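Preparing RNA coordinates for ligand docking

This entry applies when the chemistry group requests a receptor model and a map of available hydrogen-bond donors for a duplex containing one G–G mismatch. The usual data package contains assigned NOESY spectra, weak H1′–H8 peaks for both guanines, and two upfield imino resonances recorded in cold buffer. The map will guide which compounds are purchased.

A hasty anti–anti model with both iminos bonded could present the wrong donors to every ligand.

1. Assume a Hoogsteen pair alternating between syn–anti and anti–syn, because exchange can weaken syn NOEs.
2. Leave the syn imino exposed, since an upfield signal does not establish bonding.
3. Substitute N1-methylguanosine for one guanine to trap it syn. Look for its C8 about 4 ppm downfield of anti values.
4. Require loss of the syn imino with little other change, because methylation could impose a structure.
5. If these checks pass, dock against both orientations separately, because their exposed donors occupy different positions.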